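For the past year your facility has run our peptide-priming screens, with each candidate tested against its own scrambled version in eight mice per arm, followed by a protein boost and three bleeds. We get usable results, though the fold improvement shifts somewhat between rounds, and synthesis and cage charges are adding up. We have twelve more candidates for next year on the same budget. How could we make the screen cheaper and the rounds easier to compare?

Sharing controls is your biggest saving, since half your mice currently receive scrambles.

1. Run two rounds of six candidates, with six mice each and twelve shared adjuvant-only controls, all boosted identically. Calculate fold improvement against these, because a control peptide may itself lower titers and make an inactive candidate look good.
2. Include six mice given a proven peptide in each round as a benchmark. That totals 108 mice instead of 192, though last year's variance should confirm that six suffices.
3. Make scrambles only for the best two candidates, and confirm that each beats both its scramble and a shared adjuvant-only group, with eight per arm, adding 40 mice.
4. Keep protein and adjuvant lots, mouse age and sex constant, and put a pooled reference serum on every plate.
5. If the second bleed ranked last year's candidates as well as the third, finish there to save cage days.

Mix treatments within cages, so that cage effects can't masquerade as hits.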